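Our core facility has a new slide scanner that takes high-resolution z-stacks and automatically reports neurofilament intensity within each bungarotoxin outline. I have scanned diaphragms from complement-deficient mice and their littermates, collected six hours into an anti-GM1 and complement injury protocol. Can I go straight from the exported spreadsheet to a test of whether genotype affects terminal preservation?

A quick test could wrongly suggest that genotype makes no difference. At six hours, injured terminals can contain shattered neurofilament that the scanner reads as being just as bright as intact branches.

Open the stacks and check injured against uninjured tissue for this pattern. If it is there, hide the genotypes and take at least 100 bungarotoxin-selected endplates per animal. Mark each by eye as continuously branched, fragmented or unstained. Your primary value for each animal is 100 × continuously branched / all scored. Every fragmented terminal counts as injured, whatever intensity the spreadsheet gives it.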